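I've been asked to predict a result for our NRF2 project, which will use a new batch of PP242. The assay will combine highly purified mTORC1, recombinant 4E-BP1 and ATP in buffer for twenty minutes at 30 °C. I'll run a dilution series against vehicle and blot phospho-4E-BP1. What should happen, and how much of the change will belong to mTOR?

I'm about to assign everything one inhibitor removes to one enzyme. That goes wrong when the compound has another target that also influences the signal.

Cells offer plenty of candidates. In HEK293T, PP242 can prevent NRF2 induction that Torin1, rapamycin and starvation leave alone, probably through some other protein. Labs get differing results, so a cellular claim would need checking with those treatments.

But the error requires a second process to be present, and my tube holds one kinase and its substrate. Nothing else there puts phosphate on 4E-BP1 or takes it off.

I expect phosphorylation to fall towards background as the dose rises, and I can assign that fall to mTOR inhibition. I'll keep solvent and ATP constant, stay in the linear range and fit the usual curve.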